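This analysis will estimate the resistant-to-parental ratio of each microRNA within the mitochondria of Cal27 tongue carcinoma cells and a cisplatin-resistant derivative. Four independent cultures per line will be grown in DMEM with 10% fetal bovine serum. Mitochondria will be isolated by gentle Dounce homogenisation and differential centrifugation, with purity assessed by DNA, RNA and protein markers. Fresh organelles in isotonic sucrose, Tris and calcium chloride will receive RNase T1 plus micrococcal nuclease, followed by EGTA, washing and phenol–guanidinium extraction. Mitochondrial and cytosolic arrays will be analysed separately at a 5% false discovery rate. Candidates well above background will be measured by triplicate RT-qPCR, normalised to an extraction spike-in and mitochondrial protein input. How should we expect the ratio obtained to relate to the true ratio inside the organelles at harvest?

Let's imagine that the purity markers, spike-in and qPCR all look fine, yet our ratio is wrong. The spike-in only enters at extraction, so we work back to the digestion. Could the nucleases have destroyed RNA inside the mitochondria? They are proteins of roughly 11 and 17 kDa, too large for outer membrane pores, and the inner membrane is tighter still. We would need broken organelles, and fresh, gently homogenised mitochondria in isotonic sucrose should be mostly sealed. Damage would also have to differ between lines. As a rough illustration, retaining 80% in one and 90% in the other shifts the ratio by only about 11%, whereas a false twofold change needs one line to retain half as much.

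We should also consider the calcium, which can open the permeability transition pore. That pore passes solutes up to about 1.5 kDa, excluding both the enzymes and a roughly 7 kDa microRNA. Swelling could expose the intermembrane space, but matrix RNA should stay largely protected. Afterwards, EGTA stops micrococcal nuclease. It doesn't stop T1, but washing removes most of that and phenol–guanidinium denatures the remainder as the membranes dissolve.

Finally, could outside RNA survive within Argonaute or co-sedimenting vesicles? Some could, and it would matter most for a microRNA that is abundant elsewhere and barely present in mitochondria. Washing, the purity markers and choosing candidates well above background limit that risk, while the cytosolic arrays help us spot a candidate that merely mirrors the cytosol. That calls for care with individual hits, but gives us no reason to expect a general distortion.

So we should expect the measured ratio to approximate the true ratio inside the organelles at harvest, in both direction and size. Modest losses shared by the two lines cancel, and the spike-in and protein normalisation account for extraction recovery and input.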